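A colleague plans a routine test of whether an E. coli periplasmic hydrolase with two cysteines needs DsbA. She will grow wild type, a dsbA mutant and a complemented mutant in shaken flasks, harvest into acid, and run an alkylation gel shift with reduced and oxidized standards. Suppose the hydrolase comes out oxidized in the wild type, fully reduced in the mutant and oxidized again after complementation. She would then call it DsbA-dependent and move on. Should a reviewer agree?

A quick verdict that shaken cultures cannot settle this would be wrong, and would cost her an unnecessary experiment.

The concern behind such a verdict is real for proteins like OmpA, which retain a good deal of their disulfide in an aerated dsbA mutant. The modest difference from wild type then makes a true substrate easy to dismiss. If her mutant lane held a strong oxidized band, it would be worth growing both strains in completely filled 15 mL screw-cap tubes, next to an aerated pair, to see whether the difference grew.

In the outcome she describes, however, the mutant's protein is fully reduced. No oxidation is left to conceal anything, and restricting oxygen could not make the loss more complete. Aeration obscures the dependence of only some substrates, and this would not be one of them. The standards identify the bands, the acid harvest preserves the thiol state, and complementation ties the defect to dsbA itself.

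The plan is approved as written. Given that pattern, she should report the hydrolase as DsbA-dependent.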